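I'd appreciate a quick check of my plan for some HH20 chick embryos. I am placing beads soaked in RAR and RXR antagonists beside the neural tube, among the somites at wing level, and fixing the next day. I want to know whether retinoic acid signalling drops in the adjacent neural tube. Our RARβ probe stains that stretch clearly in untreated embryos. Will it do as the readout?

RARβ becomes misleading in the late chick tailbud, around HH24/25, where it stains poorly despite active signalling and Crabp2 is the better choice. You are scoring trunk neural tube flanked by somites, where RARβ is a useful reporter, and you already see it in the cells you care about. Go ahead with your probe.

Implant vehicle-soaked beads at the same level in stage-matched siblings. Fix both groups after the same interval, hybridise them in one batch, and stop the colour reactions together before the controls saturate. Cut transverse sections through the bead and on either side of it, noting any embryos in which it has shifted.

Compare neural tube next to an antagonist bead with the equivalent region next to a control bead, ideally without knowing the treatment. The opposite side is also informative, although the drugs may diffuse across. A consistent local reduction in healthy tissue means that signalling has fallen. Report how many embryos show it, and describe the change qualitatively, because stain intensity does not give a retinoic acid concentration.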